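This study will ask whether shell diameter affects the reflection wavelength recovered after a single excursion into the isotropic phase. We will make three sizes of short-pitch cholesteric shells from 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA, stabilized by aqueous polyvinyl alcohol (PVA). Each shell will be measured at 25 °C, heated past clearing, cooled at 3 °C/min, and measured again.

The analysis requires intact pairs, so all sizes will be made with 5 wt% of 98% hydrolyzed PVA (13–23 kg/mol), dissolved hot, in both aqueous phases. These shells survive the return in that grade. In the customary 87–89% grade, they burst within seconds of re-entering the cholesteric phase, which would remove the second measurement.

An irregular texture after cooling and scarce or absent focal conic domains near clearing are expected, and neither will justify exclusion. We will subtract each shell's initial peak wavelength from its final one and regress that difference on diameter.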